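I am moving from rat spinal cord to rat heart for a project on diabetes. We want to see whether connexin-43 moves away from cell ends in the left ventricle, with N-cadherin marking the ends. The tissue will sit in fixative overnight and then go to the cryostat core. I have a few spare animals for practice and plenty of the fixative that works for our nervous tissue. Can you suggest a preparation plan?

Most people would reach for their neural fixative first. If yours is glyoxal with acetic acid, that could erase your landmark. In mouse heart, less than 1% acid removes most N-cadherin contrast, and strongly acidified, concentrated glyoxal shrinks fibers too. That evidence is narrow and may not carry over to rats, so use your spare animals to check.

Make plain 3% glyoxal your starting condition, using 15 mL of 40% stock plus 185 mL PBS. Perfuse with PBS alone for this pilot, then divide each ventricle into small, matched pieces. Fix them overnight at 4°C in plain glyoxal, glyoxal with 0.8% acetic acid, glyoxal with 20% ethanol, or 4% paraformaldehyde. Give another thin piece just 15 minutes in paraformaldehyde, since prolonged fixation sets an easy standard. Note each solution's pH.

Wash everything, cryoprotect in 15% then 30% sucrose overnight each, and section. Before staining, permeabilize for an hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20. Compare peak-to-valley intensity across discs and fiber spacing by eosin. Keep an additive only if it helps.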